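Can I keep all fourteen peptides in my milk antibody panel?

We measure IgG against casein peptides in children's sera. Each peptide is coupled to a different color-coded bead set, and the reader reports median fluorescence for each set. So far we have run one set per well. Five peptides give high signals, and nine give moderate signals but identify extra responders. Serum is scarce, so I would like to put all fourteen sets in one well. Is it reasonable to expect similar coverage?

Yes, combine all fourteen sets and do the ordinary checks for a multiplex assay.

Combining peptides becomes a concern when they share one surface, such as a well or bead coated with a blend. Signal then tends to fall below that of the serum's best peptide, even with excess antigen, probably because antibodies struggle to reach two identical peptides at once. Moderate responses can vanish. Laboratories differ on how much small blends suffer, so anyone using one should compare it with its members, using a cutoff set for that blend.

You coupled each peptide to a different bead set. Its density and its neighbors stay the same whatever other beads are in the well, so that concern gives you no reason to drop the nine moderate peptides. Proceed as usual.

1. Combine the finished bead stocks, keeping the number of beads per set that you used before.
2. Include a bead set without peptide, and subtract its reading from each serum's peptide readings.
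3. Keep the serum dilution, incubation times, washes and detection antibody unchanged, and make sure the reader counts enough beads from every set.
4. Run a selection of high, low and negative sera in both the single and combined formats. Plot the paired readings for each peptide to check agreement. This routine step catches problems such as aggregation or competition between overlapping epitopes.
5. Set a cutoff for each peptide from negative reference sera run in the combined format.
6. If a reaction to any peptide makes a child a responder, check the specificity of that whole rule. Fourteen readings offer fourteen chances of a false positive, just as fourteen wells did.
7. Carry the same controls on every plate to track drift.

You can expect about the same coverage while using much less serum.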